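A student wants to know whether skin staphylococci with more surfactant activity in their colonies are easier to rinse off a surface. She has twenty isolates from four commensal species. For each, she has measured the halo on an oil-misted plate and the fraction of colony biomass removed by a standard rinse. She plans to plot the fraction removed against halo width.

**1. Does her horizontal axis represent the property in her hypothesis?**

It may not. Her hypothesis concerns activity within colonies, whereas halos also reflect movement away from them. Species make different phenol-soluble modulins, and poorly soluble ones may linger at the source. Highly active colonies could land at the low end, hiding or distorting a relationship with rinsing.

**2. What should she measure before fitting anything?**

She should assay extracts from parallel, unsprayed colonies, using three or more independent cultures. Each colony is vortexed for 10 seconds in 500 µL of sterile water, with optical densities matched if sizes differ. A 20 µL drop rests on Parafilm for one minute before its diameter is measured. Water and 1% SDS controls give relative spreading as (sample − water) / (SDS − water).

**3. How should she then test her idea?**

She should plot removal against relative spreading and analyse halos separately as reach. The usual extent of misranking is unknown, so she should compare both assays across all twenty isolates and retest disagreements. Her conclusion will apply to activity that water can extract.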